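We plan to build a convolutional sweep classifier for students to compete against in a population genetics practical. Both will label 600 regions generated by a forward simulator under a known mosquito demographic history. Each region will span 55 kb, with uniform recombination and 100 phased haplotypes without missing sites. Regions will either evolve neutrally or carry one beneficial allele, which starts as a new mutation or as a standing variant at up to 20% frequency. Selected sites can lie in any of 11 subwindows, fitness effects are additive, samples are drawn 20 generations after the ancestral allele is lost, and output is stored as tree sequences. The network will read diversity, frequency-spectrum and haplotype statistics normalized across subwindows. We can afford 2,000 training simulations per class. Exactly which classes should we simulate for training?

The usual scheme has five classes: neutral, hard sweep, soft sweep, hard-linked and soft-linked. It would fail if the 600 contest regions contained something absent from training, because the network could validate well and still mislabel them.

Incomplete sweeps would be the main candidate, since their haplotype patterns differ from those of completed sweeps. However, you sample only after the ancestral allele is lost, so none can occur. Old, faded sweeps are excluded by the fixed 20-generation delay, and recessive sweeps by additivity. Background and balancing selection are not being simulated. Demography can mimic selection, but yours is known and can be shared by both sets, as can the uniform recombination and perfect phasing.

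Position does vary. A sweep in a flanking subwindow also depresses central diversity, so the linked classes are needed to distinguish a selected center from its neighbors. Normalizing across subwindows preserves that spatial pattern.

A rare standing variant may fix from just one ancestral copy and look hard. That limits accuracy for students and network alike, but needs no extra class when both sets are labeled by the allele's origin.

Simulate the standard five, then: neutral, a new mutation sweeping in subwindow 6, a standing variant sweeping in subwindow 6, a new mutation sweeping in any other subwindow, and a standing variant sweeping in any other subwindow. That makes 5 × 2,000 = 10,000 simulations, with 2,000 ÷ 10 = 200 per flanking position in each linked class, all drawn from the same simulator and parameter ranges as the contest regions.

I am confident these classes cover your design. Expect most errors between hard and soft sweeps, and between central sweeps and those immediately adjacent.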